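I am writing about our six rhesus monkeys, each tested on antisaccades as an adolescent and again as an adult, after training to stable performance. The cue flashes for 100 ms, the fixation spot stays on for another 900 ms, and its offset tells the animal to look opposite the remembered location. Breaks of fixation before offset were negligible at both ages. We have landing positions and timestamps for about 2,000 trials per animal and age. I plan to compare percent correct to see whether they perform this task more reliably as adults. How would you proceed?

Your planned comparison suits these data.

Averaged accuracy causes trouble when animals can move shortly after the cue appears. In macaque gap tasks, saccades launched about 100 ms after the cue tend to be drawn toward it, and accuracy recovers over the next 50–100 ms. An animal can then raise its score simply by responding later, and you need curves of accuracy against cue-to-saccade time to tell what changed.

Your monkeys, however, keep fixating for a full second after cue onset, and almost no trials are lost to early departures. Their responses fall far beyond that vulnerable period at both ages, so the average already measures settled performance. I would proceed as follows.

1. Take the first saccade after fixation offset. Score it as correct within 45° of the goal and as an error within 45° of the cued location.
2. Tabulate intermediate directions separately, because spatial precision can also mature.
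3. Compute correct / (correct + errors) for each monkey at each age, and subtract the adolescent value from the adult value.
4. Bootstrap a confidence interval for each animal's change, resampling whole sessions if performance varies by day.
5. Report the mean of the six changes with a paired confidence interval, and show how many animals agree in direction.
6. Repeat the scoring with a narrower angular window to see that the conclusion holds.

Evidence on the exact timing of reflexive errors is mixed between laboratories, so check your timestamps and state the range of cue-to-saccade intervals in the paper, along with the fixation break counts.

Describe any gain as more reliable performance of the delayed task, which includes remembering both the location and the rule. Stable training at each age reduces the contribution of practice, although it cannot exclude it.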